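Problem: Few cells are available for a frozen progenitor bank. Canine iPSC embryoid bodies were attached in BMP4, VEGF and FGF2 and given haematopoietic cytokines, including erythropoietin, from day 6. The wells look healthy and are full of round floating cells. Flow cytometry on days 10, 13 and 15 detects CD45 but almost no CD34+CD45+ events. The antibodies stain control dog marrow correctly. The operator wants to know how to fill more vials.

Harvest the next batch around day 7 after plating, when round cells have only just begun to detach. Double-positive cells emerge on days 6–7, as the cytokines go in, and can vanish by day 9, so all three samples probably came too late. Floating cells keep accumulating afterwards but become mostly erythroid. Because this timing is based on limited evidence, stain your line daily on days 5–9. Bank on the day when viable cell count multiplied by double-positive fraction is highest, and fill more vials by starting more wells.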